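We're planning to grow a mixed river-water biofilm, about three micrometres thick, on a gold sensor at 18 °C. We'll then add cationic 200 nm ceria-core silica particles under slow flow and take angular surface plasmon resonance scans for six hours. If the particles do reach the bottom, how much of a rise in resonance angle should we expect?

You are watching for a small deposit inside something that can itself shift. A detector sensitive to both reports only the balance, which need not have the deposit's sign.

Here particles raise the angle, while a film opening up near the gold lowers it. That probably explains why single-species films can show a decline lasting about eight hours, with or without penetration. Your community may differ, but you could see no rise at all and mistake that for exclusion. The waveguide feature may also fade from view.

Look instead for increasing reflectivity at the plasmon minimum, the better early marker of particles scattering near the gold. Start from a stable baseline, fit dip depths from unscaled scans, and subtract a particle-free control. Penetration should give a persistent increase, though I can't predict its size. To test this in your community, run once for 24–48 hours and locate the particles by confocal microscopy.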